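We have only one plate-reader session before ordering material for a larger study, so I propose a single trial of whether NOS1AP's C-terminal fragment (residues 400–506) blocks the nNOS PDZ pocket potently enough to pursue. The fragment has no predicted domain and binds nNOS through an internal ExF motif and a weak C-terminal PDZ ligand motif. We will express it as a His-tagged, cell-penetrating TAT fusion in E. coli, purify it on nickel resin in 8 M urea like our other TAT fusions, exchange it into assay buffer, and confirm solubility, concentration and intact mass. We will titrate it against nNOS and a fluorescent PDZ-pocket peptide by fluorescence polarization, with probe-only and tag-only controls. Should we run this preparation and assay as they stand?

The assay suits the question, since displacement of a pocket-bound probe reports occupancy of that pocket. The tag-only control addresses effects of the cationic TAT sequence, and intact mass would reveal truncation or carbamylation. The PDZ ligand needs a free C terminus, so I take the tags to be N-terminal.

The preparation needs more thought. Purification in 8 M urea works for TAT fusions whose cargo is a simple linear motif, refolds readily, or can be refolded inside cells. No cell will assist here, so the fragment must be fully active after buffer exchange alone.

The lack of a predicted domain suggests there may be nothing to refold, but it does not exclude local structure within 107 residues. The binding mechanism makes that gap important. The terminal motif is weak, so potent pocket blockade presumably depends on the ExF contact holding it in a favourable position. Both motifs could survive urea while the sequence that coordinates them fails to regain its working conformation. Such material could be soluble, have the correct mass and concentration, and even bind nNOS, yet compete poorly for the pocket.

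Nothing in the proposed checks would detect that, and success with other fusions does not establish recovery for this one. The fragment may well tolerate urea, but a weak curve would leave intrinsic weakness indistinguishable from preparation damage. With only one session, that could end a worthwhile project, whereas avoiding denaturation costs little more than a change of lysis and column buffers.

I would therefore change the preparation before using the session. Purify the fusion from the soluble fraction under native conditions, with high-salt washes to remove nucleic acid bound to TAT, then run the planned checks and titration and base the order on that material.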